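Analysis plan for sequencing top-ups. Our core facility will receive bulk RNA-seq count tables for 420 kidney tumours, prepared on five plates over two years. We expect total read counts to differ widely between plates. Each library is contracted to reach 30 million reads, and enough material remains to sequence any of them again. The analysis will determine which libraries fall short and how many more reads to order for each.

We will use each library's uncorrected total. Libraries will be sorted by total reads, those below the contracted 30 million will be flagged, and the shortfall will be the minimum top-up ordered.

A cohort with this history would need more care if the aim were co-expression. In bulk tumour RNA-seq, many genes' counts are not proportional to library size, so FPKM or upper-quartile scaling leaves trends in individual genes. When processing periods with very different library sizes are pooled, the scaled data show false gene-gene correlations and miss real ones. That kind of analysis calls for gene-by-gene correction with RUV-III and pseudo-replicates.

Here, however, depth is the very quantity we need to measure, and no gene is being compared with another. Removing library-size variation would erase the differences on which the order depends. A plate with low totals simply has more libraries needing extra reads.

The resequencing list will therefore be drawn directly from raw totals, with each library's plate and shortfall beside it.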